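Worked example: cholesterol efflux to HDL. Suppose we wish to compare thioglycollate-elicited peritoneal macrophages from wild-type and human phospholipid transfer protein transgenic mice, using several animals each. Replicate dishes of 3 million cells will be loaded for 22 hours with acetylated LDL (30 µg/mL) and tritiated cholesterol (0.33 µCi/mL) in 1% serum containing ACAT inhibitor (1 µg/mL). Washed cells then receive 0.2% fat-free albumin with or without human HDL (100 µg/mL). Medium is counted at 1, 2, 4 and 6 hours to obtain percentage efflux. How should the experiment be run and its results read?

Over the 22 hours of loading, a macrophage takes in acetylated LDL through scavenger receptors and hydrolyses its cholesteryl esters in lysosomes. With ACAT inhibited, it cannot re-esterify the released cholesterol, so both mass and tracer remain in the free pool available for export. After washing, albumin alone accepts little of this cholesterol, whereas HDL removes it steadily.

One genotype might enter that phase carrying more label. However, percentage efflux divides each dish's released counts by its own total, so a dish with 30% more tracer releases about 30% more counts and gives the same percentage. Only a difference in cholesterol mass large enough to alter transporter expression or pool behaviour would survive this correction. That is unlikely with identical loading and esterification blocked, and total counts and cholesterol per milligram of protein would reveal it.

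The cell could also be injured by accumulating free cholesterol, which can cause endoplasmic reticulum stress and apoptosis, releasing label without true efflux. Here the acetylated LDL dose is moderate, and the serum provides some acceptor during loading. Injury would have to release a sizeable fraction of the HDL-dependent signal to mislead, and this would show up as detachment and high counts in albumin-only dishes. A viability check after loading and at six hours is sufficient.

The experiment can therefore run as designed. Washes should be warm and quick, and medium samples should be spun to remove floating cells. At six hours, the monolayers are extracted and counted. Efflux is cumulative medium counts, corrected for aliquots removed, divided by medium plus cell counts, and subtracting the albumin-only value gives the HDL-dependent component. It should rise steadily with time, well above background. Comparing animals, a consistently higher or lower transgenic curve indicates altered fractional efflux to HDL, while overlapping curves indicate no appreciable effect of the transgene under these conditions.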